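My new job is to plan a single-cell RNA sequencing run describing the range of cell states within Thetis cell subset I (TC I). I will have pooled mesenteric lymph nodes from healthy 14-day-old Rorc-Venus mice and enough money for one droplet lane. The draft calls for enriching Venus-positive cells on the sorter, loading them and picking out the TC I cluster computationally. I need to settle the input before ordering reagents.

A Venus-sorted dataset from these nodes lacks about 40–50% of the TC I, because that many have a TC I transcriptome but no reporter signal. Clustering cannot bring back cells I never loaded. Sorting on an RORγt-Cre fate label would leave most of them behind too.

Since I want the whole subset, the enrichment has to ignore RORγt. My exclusion cocktail will contain TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 and Ly6C, and I'll reject Siglec-F-high events separately. From the remaining live singlets, I'll collect those that are MHCII-high and NCAM1-positive. NCAM1 distinguishes them from conventional dendritic cells, and adding a CD45-positive gate will save me from spending reads on neural or stromal cells.

I'll still record Venus during the sort, so that I can state the total collected and what proportions were positive and negative. I won't demand Rorc transcripts when annotating the cells, either, as that would put an RORγt filter back in. NCAM1 antibody goes on today's order, and the lane gets the entire final gate.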